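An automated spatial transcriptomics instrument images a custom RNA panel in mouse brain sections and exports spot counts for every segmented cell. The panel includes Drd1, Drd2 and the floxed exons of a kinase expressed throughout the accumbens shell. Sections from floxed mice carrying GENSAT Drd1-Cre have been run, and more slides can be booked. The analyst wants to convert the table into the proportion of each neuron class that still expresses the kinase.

Consider one class. A normal cell scores positive with probability C, and a deleted cell with probability N. If a fraction r remains normal, the observed positive fraction is

K = rC + (1 − r)N, so r = (K − N) / (C − N).

C must come from Cre-negative animals. Substituting the mutant's D2 cells assumes they are intact, yet this driver can remove the mRNA from most shell D2 neurons. Recombination is permanent, so scarce adult co-expression offers no guarantee.

N must come from a germline null. Stray spots, or truncated transcripts binding probes that overlap retained exons, can keep it above zero. With a one-spot cutoff, in situ background can reach about a fifth. Check probe boundaries and run RT-PCR across the deletion.

Run all three genotypes together, fix thresholds on control and null, score blind, and solve separately for each class. Selectivity means r is near zero for D1 and near one for D2. Evidence for D2 loss is narrow and its cause unsettled, so measure your own allele.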